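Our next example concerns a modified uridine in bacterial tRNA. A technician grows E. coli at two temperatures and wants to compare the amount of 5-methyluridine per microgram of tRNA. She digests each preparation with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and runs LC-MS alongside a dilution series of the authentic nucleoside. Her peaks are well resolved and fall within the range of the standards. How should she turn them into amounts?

You may remember that this enzyme mixture can cause trouble with mnm5s2U and its seleno and geranyl relatives. Part of each can remain in a dinucleotide, and part can emerge as an unidentified product about 154 Da heavier than the nucleoside. For those targets, the free peak can undercount even when the dinucleotide is nearly gone and a spike is recovered well.

Now look at what she is measuring. It is 5-methyluridine, which has a plain methyl group and no sulfur or selenium. The evidence on the heavier product is qualitative and comes from one laboratory, but it is confined to that small family of hypermodified wobble uridines. Her analyte lies outside the family, so she has no reason to add a +154 term.

She therefore goes ahead with ordinary calibration. She fits peak area against amount for the standards, subtracts the intercept from each sample's area and divides by the slope. She then divides by the micrograms of tRNA represented in the injection. With her usual blanks and replicates, she can compare the two temperatures directly.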